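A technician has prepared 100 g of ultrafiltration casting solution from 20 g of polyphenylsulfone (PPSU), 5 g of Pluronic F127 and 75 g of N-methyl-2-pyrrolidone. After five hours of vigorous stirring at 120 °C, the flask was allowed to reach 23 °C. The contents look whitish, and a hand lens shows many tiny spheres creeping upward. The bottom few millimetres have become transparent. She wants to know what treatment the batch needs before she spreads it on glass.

The treatment follows from what is scattering the light. A liquid looks cloudy when it contains regions of differing refractive index, which may be gas, undissolved solid or droplets of a second liquid.

A second liquid forms in this system when F127 exceeds its miscibility limit. At 25 °C, that limit is roughly 16 wt.% with 14 wt.% PPSU, 10 wt.% with 20 wt.% PPSU, and 7 wt.% with 25 wt.% PPSU. Heating favours separation. Consequently, a batch with 20 wt.% PPSU and 10–15 wt.% F127 cannot be cleared by warmth, and needs chilling to about −16 °C followed by an unheated return to room temperature.

For this flask, the additive fraction is:

100 × 5 / (20 + 5 + 75) = 5 wt.%

That is about half the relevant limit, so the liquid is single-phase at 23 °C and chilling has nothing to correct. It would merely gel the solution, which happens near 5 °C.

Gas accounts for the observations. Vigorous stirring draws in air, and bubbles rise slowly through a viscous liquid, leaving the bottom clear first. Ordinary degassing is therefore the right treatment.

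1. Confirm that no polymer grains remain from the dissolution step.
2. Hold the closed flask at 60 °C for about 12 hours without stirring. The lower viscosity lets the bubbles rise faster.
3. Let it cool to 20–25 °C, still closed, and judge its appearance at that temperature.
4. Check for transparency and smooth flow, giving any last bubbles more time to escape.
5. Pour gently to avoid trapping fresh air, and draw the film on room-temperature glass.
6. Immerse it in the water bath as usual. About 25 °C is a sensible choice, since warmer baths tend to reduce water flux at this additive level.

The technician can proceed with her normal preparation.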